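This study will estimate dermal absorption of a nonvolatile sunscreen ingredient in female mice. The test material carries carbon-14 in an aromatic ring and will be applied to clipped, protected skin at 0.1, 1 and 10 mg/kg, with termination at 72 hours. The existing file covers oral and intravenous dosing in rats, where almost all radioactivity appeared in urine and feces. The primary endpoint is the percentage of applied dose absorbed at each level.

**Collections.** Expired air will be collected at every dose, including the lowest. Rat disposition cannot exclude metabolism to CO₂ in mice, and oral mouse data would not cap it after skin application. Omitting breath could miss around a quarter of absorbed label. That magnitude rests on thin evidence, so exhalation will be measured and no correction factor used.

Mice will occupy individual sealed, flow-through glass chambers. Outflow will pass through two isopropanol traps, then two 1 N sodium hydroxide traps, all on ice. Traps will be replaced at 4, 8, 12 and 24 hours, then daily, and counted individually. Breakthrough into either backup will prompt more frequent changes.

**Endpoint.** Absorbed dose will equal urine + cage rinse + feces + gut contents + tissues + remaining carcass + CO₂ + exhaled volatiles. Washed application-site skin will be tabulated separately as potentially absorbable.

**Acceptance.** Target recovery is 90–110%. Any deficit will also be compared with absorbed dose, because skin washes can dominate recovery. Trap activity will be verified against an animal-free dosed chamber, barium carbonate precipitation and the radiochemical impurity level.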